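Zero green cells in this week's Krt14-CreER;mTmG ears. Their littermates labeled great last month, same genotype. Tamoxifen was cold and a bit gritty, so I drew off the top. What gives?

The tamoxifen almost certainly crystallized in the cold, so you injected mostly oil.

- Make it fresh at 20 mg/ml in corn oil, shaking at 37°C in the dark until completely clear, and check for grit before every dose.
- Redose the same mice on last month's schedule, or 75 mg/kg daily for five days if your protocol allows, and look a week later.
- Image one of last month's positive ears alongside to check the green channel.

If they're still blank, regenotype for Cre. Red fluorescence already confirms that the reporter is there.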